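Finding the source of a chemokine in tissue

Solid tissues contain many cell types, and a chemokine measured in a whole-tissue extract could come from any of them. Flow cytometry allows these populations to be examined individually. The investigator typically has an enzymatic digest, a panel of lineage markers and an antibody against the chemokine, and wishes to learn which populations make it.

Most people first block secretion, permeabilize, stain, and count everything above the isotype as a producer. However, chemokine captured on a cell's exterior also stains specifically and persists despite secretion blockade, so recipients can resemble sources.

Instead, stain matched aliquots, one chilled and intact, the other permeabilized. After correcting each for background, subtract surface from total intensity to approximate each population's internal protein. Confirm production with transcript measurements, since protein can also be endocytosed. Evidence on how widely capture matters is limited, and negligible staining of the intact aliquot largely removes the concern.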